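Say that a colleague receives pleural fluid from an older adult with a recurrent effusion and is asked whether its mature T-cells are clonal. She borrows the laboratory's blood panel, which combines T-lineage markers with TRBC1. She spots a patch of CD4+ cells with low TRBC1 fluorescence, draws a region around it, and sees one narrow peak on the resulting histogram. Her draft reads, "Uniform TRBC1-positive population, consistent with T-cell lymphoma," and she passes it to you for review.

The draft should be held. Her peak is narrow because she selected cells of similar brightness, so it says nothing about clonality. Moreover, TRBC1 staining on its own can generate spurious dim subsets of mature human T-cells, whether benign or neoplastic, which is a reason to check this fluid. Low fluorescence does not identify the isoform either. She should proceed as follows.

1. Stain a fresh aliquot with anti-TRBC1 (JOVI.1-FITC) and anti-TRBC2-AF647 together, plus antibodies to CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45 and TCRγδ. Include a normal control, and retitrate if it separates poorly.

2. Aim for about 100,000 cells, with no fewer than 200 events in the subset of interest.

3. Isolate the suspect αβ population using neither TRBC channel, for instance by altered CD5 or CD7. This is the essential correction to her analysis. If no independent gate is possible, the subset is indeterminate.

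4. Plot the isoforms against each other and divide TRBC2-positive by TRBC1-positive events. Below 0.18, report TRBC1 restriction, and above 5.7, report TRBC2 restriction. If the cells are polytypic, do not call a clone.

5. If surface CD3 or TRBC is weak or missing, rule out γδ and NK cells. Stain the other surface antigens, fix, permeabilise and stain both isoforms in the cytoplasm. Report continued absence as TRBC loss.

6. Weigh any clone's size, phenotype and clinical context before mentioning lymphoma, since restriction also occurs without malignancy.

If restaining is impossible, she should regate the existing file on other markers. One dim peak throughout a phenotypically distinct population could support an expert's opinion of clonality. Otherwise, she should replace her draft with "indeterminate for T-cell clonality" and, if clinical suspicion warrants it, request dual staining on new fluid, Vβ analysis or TCR gene rearrangement testing.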